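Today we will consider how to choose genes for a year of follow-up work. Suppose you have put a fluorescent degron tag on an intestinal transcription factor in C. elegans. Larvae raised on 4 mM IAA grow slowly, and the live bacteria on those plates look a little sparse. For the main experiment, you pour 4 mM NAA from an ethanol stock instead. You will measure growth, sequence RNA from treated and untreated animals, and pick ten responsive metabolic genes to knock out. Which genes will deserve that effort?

A worm's growth and metabolic gene expression depend on how much it eats. Your ranking is therefore useful only if the groups were equally fed, and changing to NAA has not ensured that. At this dose, both free acids delivered in ethanol tend to give poorer lawns than the potassium salt, K-NAA, delivered in water. You could spend your year studying hunger genes. Form and solvent are experimental variables even when the active ion is identical.

So, before sequencing, make 250 mM K-NAA in water and keep it at 4°C. Once your agar cools to roughly 50°C, add 4 mL per liter to reach 1 mM. Pour IAA plates at that dose too.

Pair K-NAA with plain plates and IAA with ethanol plates. The percentage you need equals stock ethanol percentage times final auxin concentration over stock auxin concentration. A 400 mM stock in absolute ethanol contributes 0.25% at 1 mM, but 1% at 4 mM.

Now follow depletion at 0, 30, 60 and 120 minutes. Measure intestinal nuclei, avoiding autofluorescent granules, subtract background, and divide by the untreated mean. Only inadequate depletion justifies more auxin. Check also whether TIR1 lowers the protein without treatment.

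Next, look at identically seeded lawns on every plate type, adding K-NAA with matched ethanol to isolate the solvent's contribution. You need your own check because the evidence is slim, and neither the size nor the cause of the effect is established. If food is unequal, supply the same amount of concentrated bacteria to all groups.

Above all, run the growth assay on both K-NAA and IAA, with those controls and an untagged strain. They can produce different phenotypes for unexplained reasons, and neither always wins. A weak response on just one tells you little. Once you have equal food and a response that depends on the tag, collect your RNA and rank your genes.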